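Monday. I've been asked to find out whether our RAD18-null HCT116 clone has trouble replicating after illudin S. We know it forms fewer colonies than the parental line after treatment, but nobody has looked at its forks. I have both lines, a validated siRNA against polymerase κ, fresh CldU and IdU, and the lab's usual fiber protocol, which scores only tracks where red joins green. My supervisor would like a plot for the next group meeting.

My instinct is to add IdU the moment the drug comes off, to keep the colors close. But illudin S needs reducing before it can alkylate DNA, which is probably why its effect on replication keeps growing for hours after washout. If I label immediately, I could see almost nothing and wrongly clear RAD18. The wait matters more than tidy two-color fibers.

So I'll start with 25 µM CldU for 30 minutes, before any drug, to get an undamaged baseline. I'll wash, give 50 ng/ml illudin S for an hour, wash again and leave the cells in plain medium for three hours. Then comes 250 µM IdU for 30 minutes, cold PBS and harvest. That is five hours plus washes, so I need a morning start.

Our scoring rule has to go. Over four unlabeled hours, some forks will travel a long way, some will terminate and others will start. A green track beside a red one may be unrelated to it. I'll collect the two length distributions separately and, since the pulses are equal, summarize each dish as median IdU divided by median CldU.

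Each genotype needs a vehicle dish with the same wait, and those ratios should be close to one. Treated parental cells might be close to one as well, which would tell me nothing about whether the drug worked. Cells depleted of polymerase κ will cover that.

I shouldn't treat three hours as an optimum. It has thin support from one fibroblast background, slow adduct formation is an inference, and HCT116 may activate the drug differently. I'll first try zero, one and three hours, and take the shortest wait that clearly splits the knockdown from parental cells. BrdU pulses read by flow cytometry can check the timing independently. I won't stretch the wait for a bigger effect, since RPA and γH2AX can be up by six hours and I might be measuring collapse too.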